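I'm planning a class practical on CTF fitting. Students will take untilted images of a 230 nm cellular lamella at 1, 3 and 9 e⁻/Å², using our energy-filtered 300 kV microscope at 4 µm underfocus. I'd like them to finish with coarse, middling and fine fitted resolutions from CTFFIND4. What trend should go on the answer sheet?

Your exercise varies how much signal is gathered while keeping the depth it comes from fixed. Where overlapping layers smear a pattern, a longer exposure just gives a less grainy view of the smear. The upper and lower parts of your lamella sit at different defocus, which probably does that to the outer rings. Students promised three grades of resolution would get three similar values and think they had made a mistake.

Write that the confidence score rises over this dose range, while fitted resolution stays roughly flat and instead tracks local thickness. For your three grades, try milling lamellae to about 280, 210 and 150 nm. Image them all untilted at one dose between 3 and 9 e⁻/Å², where the thickness trend is clearer. Expect scatter, so have students fit several areas of each and plot resolution against thickness measured from tomograms.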